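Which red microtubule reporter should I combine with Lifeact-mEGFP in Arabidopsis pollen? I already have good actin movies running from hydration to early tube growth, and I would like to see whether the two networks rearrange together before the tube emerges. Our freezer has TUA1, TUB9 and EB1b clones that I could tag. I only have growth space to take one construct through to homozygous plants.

Use LAT52::mCherry-MBD, with the tag on the N-terminus of the MAP4 microtubule-binding domain. It labels grains as well as tubes. Your question concerns the grain, where tubulin fusions remain mostly diffuse, even with native promoters in matching mutants. Tagged EB1b just fills the cytoplasm.

Keep a line of medium brightness showing filaments at both stages, and verify that it germinates, grows and sets seed normally. Not every lab gets the same outcome, so compare it with anti-β-tubulin staining in wild-type grains and tubes, watching for extra bundles.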